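In resting-state fMRI, BOLD lags between cortical regions are often read as the travel time of a blood-borne signal, or as neural propagation once the global signal is regressed out. Both readings are unsafe. In healthy adults, stimulating the whole visual cortex at once produces a lag pattern similar to the resting one. Lags within individual resting networks also modestly track global-signal lags, so global signal regression cannot be counted on to remove them.

BOLD follows neural activity through a vascular response that takes seconds and varies by region. In visual cortex, these timing differences can produce much of the resting pattern without a traveling trigger. Whether they outweigh blood transport at rest is unknown, since both may follow the same anatomy. Caution about neural propagation holds either way.

Results differ between labs, so check your own data:

1. Detrend the resting data, filter to 0.01–0.1 Hz and upsample to 0.18 s.
2. Cross-correlate each voxel with the gray matter mean over ±5.8 s. Keep peaks with r > 0.3, a workable starting threshold.
3. In the same participants, present a wide-field checkerboard reversing at 6 Hz for ten cycles of 6 s on and 24 s off.
4. Map task lags against the mean of the activated region (familywise p < 0.001, clusters over 10 voxels).
5. Within that region, center and correlate the task and resting maps. Compare lag sizes too.

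Similar maps correlate at roughly 0.6. A match in both pattern and size makes response timing a plausible main explanation there. Different patterns or much larger resting lags are reasons to consider transport or neural timing.

In the region where the maps match, the first thing to try is correcting regional timing with the global lag map, for example by shifting each voxel's time course to offset its lag. This correction is untested and could introduce arrival delays that neural signals do not have, so avoid it where the maps disagree.

These patterns hold for healthy young adults at 3 T, in resting networks and in visual areas under block stimulation with 8 mm smoothing. Agreement is weaker in small networks and at region edges. For nonvisual stimulation, brief events, unsmoothed data, older adults or vascular disease, assume that response timing could contribute by an unknown amount.

By default, treat resting lags as possibly hemodynamic, even after global signal regression, and compare them with synchronous task lags before interpreting them as blood transit or neural propagation.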